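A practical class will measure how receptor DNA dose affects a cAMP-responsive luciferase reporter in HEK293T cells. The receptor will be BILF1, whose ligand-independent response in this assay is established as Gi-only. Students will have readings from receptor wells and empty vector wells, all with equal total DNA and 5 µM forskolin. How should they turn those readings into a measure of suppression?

Start with the source of the light. Forskolin stimulates adenylyl cyclase, the resulting cAMP drives luciferase production, and vector wells give a mean signal V. A receptor dose d changes that signal to L(d).

As rough bookkeeping, write L(d) = V + S(d) − I(d), where S is light gained through the stimulatory G protein Gs and I is light lost through inhibitory Gi/o. One reading reveals only the difference between S and I.

That is a problem when both terms are substantial. For the C-terminal fragment of the receptor ADGRA3 in HEK293T cells at 5 µM forskolin, they nearly cancel. Exposing them takes several forskolin levels, with and without pertussis toxin S1 to uncouple Gi/o.

BILF1's response, however, is Gi-only, with no hidden stimulation in these cells. Setting S to zero gives I(d) = V − L(d), and therefore:

Fractional suppression = 1 − L(d)/V.

With one unknown, one forskolin concentration suffices. Have the class use 5 µM as planned and plot this fraction against DNA dose.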